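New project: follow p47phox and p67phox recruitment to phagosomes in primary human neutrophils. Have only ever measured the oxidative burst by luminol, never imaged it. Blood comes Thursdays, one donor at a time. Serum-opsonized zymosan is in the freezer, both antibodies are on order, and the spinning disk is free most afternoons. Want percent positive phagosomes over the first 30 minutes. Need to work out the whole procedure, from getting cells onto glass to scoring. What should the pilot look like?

I'd run a synchronized, fixed time course, using the first Thursday to settle uptake and staining, then repeating on three donors.

Isolate neutrophils by density gradient or negative selection, keep them at room temperature without calcium or magnesium, and use them within a few hours. Seed 200,000 per serum-coated 12 mm coverslip in HEPES-buffered HBSS with calcium and magnesium, since bare glass activates them. Allow 20 minutes at 37°C, then chill. Add well-dispersed zymosan at three per cell, spin at 300 g for two minutes in the cold, and start the clock with warm buffer on a 37°C water bath. Use one plate per time point, at 0, 2, 5, 10, 20 and 30 minutes.

Fix in 4% paraformaldehyde for 15 minutes. Label external zymosan with fluorescent anti-C3 before permeabilizing with 0.1% Triton for five minutes. Block with 5% serum from the secondary host plus an Fc blocker. Stain each subunit on separate coverslips, trying 1:100 and 1:300 overnight at 4°C, followed by cross-adsorbed secondaries at 1:500 for an hour, with phalloidin and DAPI.

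Include unstimulated cells, isotype controls and zymosan alone through the full stain, because yeast walls can bind antibodies and mimic rings. Run luminol alongside to confirm that the donor's cells respond.

Take stacks at 60x or 100x with 0.4 µm steps and constant settings, choosing fields in brightfield. Score 100 internalized particles per coverslip blind, in duplicate. A reasonable starting definition of positive is a rim covering at least half the circumference at 1.5 times the adjacent cytosol. Count cups separately and treat each donor as one replicate. Expect recruitment within the first few minutes, with the later decline more variable.

Fix plenty of spares for titration, which you can do before the antibodies arrive if delivery is within a week or so. If cytosolic signal hides the rings, dilute the primary further, then try five minutes in cold methanol, omitting phalloidin.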